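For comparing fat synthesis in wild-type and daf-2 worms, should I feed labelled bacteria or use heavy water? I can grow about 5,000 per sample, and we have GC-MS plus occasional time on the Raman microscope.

I'd feed 13C-labelled bacteria and use GC-MS, following Perez and Van Gilst's mixed-feeding method. Dietary fatty acids stay almost fully labelled or unlabelled, while those the worm makes have intermediate masses.

- Grow E. coli separately in labelled and unlabelled media, wash, and mix 1:1 on peptone-free plates so they can't grow and blend the label.
- Match worms by stage, since daf-2 develops more slowly. Raise both strains at 15 °C to avoid dauers.
- Use at least three replicates, plus a bacteria-only sample. Pilot your 5,000 worms with selected ion monitoring, pooling if needed.
- Measure amounts too, because daf-2's larger stores can dilute new fat.

Heavy water with Raman is better for seeing where new fat accumulates, but needs killed bacteria, as live ones make labelled fat themselves.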